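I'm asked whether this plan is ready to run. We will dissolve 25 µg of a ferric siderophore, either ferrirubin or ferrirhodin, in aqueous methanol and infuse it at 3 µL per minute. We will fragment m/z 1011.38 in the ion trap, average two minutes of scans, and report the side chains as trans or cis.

Everything rests on two isomers breaking differently while wrapped around a metal. I can't assume that they will, since a difference between free ligands may vanish in their complexes. The ion at 1011.38 contains iron, and in that form these two give similar spectra. Averaging would just give me a cleaner spectrum that fits either name.

The plan needs an iron-removal step. I'll try a portion with excess 8-hydroxyquinoline in water at 60 °C for 30 minutes, followed by five chloroform extractions and C18 desalting of the aqueous phase. The precursor becomes the protonated ligand, 958.47, at about 35% normalized collision energy.

The rule is empirical. Strong loss of internal hydroxyornithine (130.074 Da), with all three acyl groups kept, means trans. If successive acyl losses of 112.052 Da dominate, I'll report cis, as assigned by MS/MS.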